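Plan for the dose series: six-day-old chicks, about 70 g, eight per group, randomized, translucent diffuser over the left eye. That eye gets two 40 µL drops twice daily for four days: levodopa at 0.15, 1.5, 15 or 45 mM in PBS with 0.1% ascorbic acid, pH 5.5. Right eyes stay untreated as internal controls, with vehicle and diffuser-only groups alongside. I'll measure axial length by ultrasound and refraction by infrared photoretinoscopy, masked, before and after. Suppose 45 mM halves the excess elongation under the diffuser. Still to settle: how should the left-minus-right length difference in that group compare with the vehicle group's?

The left-minus-right difference at 45 mM should still be positive, but about half that of the vehicle group. For illustration, if covered eyes given vehicle finish 0.4 mm longer than their fellows, those given levodopa should finish about 0.2 mm longer, after subtracting any baseline difference. The myopic difference in refraction should shrink along with it.

The right eye represents normal growth, so subtracting it leaves the excess caused by the diffuser, which is the quantity being halved. The vehicle group shares the handling, acidity and ascorbate, making it the proper comparison.

Could absorbed levodopa shift the right eye's growth? The daily 160 µL contains about 1.4 mg, or roughly 20 mg/kg, but much of such large drops spills, and what reaches the blood is diluted through the body and rapidly metabolized, with no decarboxylase inhibitor to protect it. Dopaminergic treatment also restrains deprivation-driven elongation much more readily than normal growth. To hide the effect in the example, that brief, dilute exposure would have to slow the uncovered eye by 0.2 mm, as much as direct dosing slows the covered one, which is implausible. Any slight slowing would understate the benefit, and the right eyes of the vehicle and diffuser-only groups already provide a drug-free reference.

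The right eyes stay as internal controls, and the expected difference at 45 mM is about 50% of the vehicle value.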